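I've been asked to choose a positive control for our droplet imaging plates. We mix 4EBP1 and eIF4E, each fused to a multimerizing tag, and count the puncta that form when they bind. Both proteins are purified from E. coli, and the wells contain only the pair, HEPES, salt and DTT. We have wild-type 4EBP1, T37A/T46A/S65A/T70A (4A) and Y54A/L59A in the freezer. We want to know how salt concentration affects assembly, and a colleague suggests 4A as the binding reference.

Is there any reason 4A would bind at less than its full strength here? In live-cell puncta reporters, it can gain signal when mTORC1 is inhibited, probably because other serines and threonines still get phosphorylated. For that job, I would change all of them to alanine. Results differ between labs, so I would also check the control with and without Torin1.

That problem needs a kinase acting on the protein, though. Our 4EBP1 comes from bacteria, which have no mTORC1, and the wells contain neither kinase nor ATP. The remaining sites start unphosphorylated and will stay that way. Removing them would gain me nothing, so 4A is a sound reference.

I'll put 4A with eIF4E on every plate, holding protein concentrations and incubation time constant across the salt series. Y54A/L59A, which disrupts binding, will go alongside it at each salt concentration to reveal nonspecific aggregation. Wild type should also assemble, since it too is unphosphorylated. I can thaw the stocks we have and start.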